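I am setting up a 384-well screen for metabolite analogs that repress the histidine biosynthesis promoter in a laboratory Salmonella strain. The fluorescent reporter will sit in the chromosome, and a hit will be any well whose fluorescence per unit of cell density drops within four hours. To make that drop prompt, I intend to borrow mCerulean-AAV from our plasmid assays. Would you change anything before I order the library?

Yes, start with mNeonGreen and the milder ASV tag, which halves in an hour or so. AAV and LVA reporters that perform well on plasmids give no plate reader signal from one chromosomal copy in at least one Salmonella strain. If yours did likewise, every well would look repressed.

Your promoter and medium may behave otherwise, and laboratories disagree about the effect. Read triplicate untagged, ASV and AAV strains against nonfluorescent cells in your screening plates, confirming the untagged signal first. Order the library once a tagged strain is clearly visible and fades within your four hours.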